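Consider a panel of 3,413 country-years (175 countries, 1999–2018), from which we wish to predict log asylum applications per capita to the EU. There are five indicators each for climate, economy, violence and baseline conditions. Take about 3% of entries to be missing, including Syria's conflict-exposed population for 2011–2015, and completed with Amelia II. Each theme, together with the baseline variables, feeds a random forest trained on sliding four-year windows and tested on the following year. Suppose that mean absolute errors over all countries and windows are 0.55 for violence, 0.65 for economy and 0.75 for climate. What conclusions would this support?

The step I would examine first is where missing values become model inputs. Amelia II draws them from a multivariate normal model, so it could badly understate something as extreme as Syria's wartime conflict exposure. Those values then enter both training and test years. But they occupy five of 3,413 rows. Even an extra error of three log units on each would move the mean over roughly 2,700 test cases by about 0.006, against gaps of 0.10. Understating that exposure would also most likely handicap violence, which already wins.

The other filled values deserve the same arithmetic. With 3% missing, roughly a quarter of rows might have an imputed value among a model's ten inputs, and fewer if gaps cluster. Closing one gap would require errors on all those rows to shift by about 0.4 in one theme's favour. That is implausible when most inputs are observed and the baseline is shared. Imputing across the whole panel could leak some future information, but through the same few entries. Comparing rankings across imputations would confirm this cheaply.

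At the final step, logging and averaging leave behind the size of the flows, so Syria counts no more than a small, quiet country. People displaced internally or to neighbouring states never enter the outcome, and climate effects that pass through income or conflict may be credited to those themes. This limits the scope of the result without upsetting the comparison.

You can conclude that, alongside the baseline variables, these violence indicators best predict next-year log asylum applications per capita, followed by economy and then climate. Violence has about 15% lower error than economy and 27% lower than climate, and imputation is very unlikely to explain that order. The ranking describes average predictive performance and does not establish causes or skill at forecasting surges. To say whether climate adds anything at all, you would need a baseline-only score.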